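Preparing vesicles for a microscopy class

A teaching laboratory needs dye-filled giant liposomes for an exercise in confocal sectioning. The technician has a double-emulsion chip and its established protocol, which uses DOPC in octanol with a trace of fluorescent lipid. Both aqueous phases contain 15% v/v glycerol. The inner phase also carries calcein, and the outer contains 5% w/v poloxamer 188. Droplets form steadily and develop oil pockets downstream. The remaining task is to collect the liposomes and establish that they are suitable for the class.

Read the aqueous recipes before deciding whether anything needs changing. In preparations lacking glycerol, 5% poloxamer can rupture vesicles while the octanol separates. Experience with such preparations varies widely among laboratories, for no established reason, so they call for a small dye-retention test and a move to 0.1% w/v if they fail. Here both phases contain glycerol, and 5% is a customary, workable concentration in such recipes. The technician should follow the existing protocol.

1. Prepare the solutions as written. Check that the inner and outer phases are osmotically balanced, so that the liposomes neither swell nor shrink.

2. Prime the chip, clear any bubbles, and bring the three streams to their usual settings. Wait until each droplet has a single aqueous core and the size is steady.

3. Follow the droplets downstream. The octanol should gather into a side pocket and then detach, leaving a bilayer. Allow the full separation time given in the protocol.

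4. Transfer a small sample gently into an observation chamber containing matching outer solution. Let the free octanol, which is less dense than the solution, float away from the imaging plane.

5. Image both fluorescent labels. Count an object as usable when it has a continuous membrane ring, a filled interior and no visible oil cap. Brightfield alone is inadequate for any recipe, since it shows oil much more clearly than membranes.

6. If the exercise requires single bilayers, add α-hemolysin to one aliquot and leave another untreated. Calcein release from only the treated liposomes supports unilamellarity.

7. Collect enough for the class, protect the sample from light, and inspect it again shortly before use.

Because performance varies between devices, the fluorescence count remains part of ordinary quality control. When filled liposomes are abundant and the background is dark, loose oil droplets are the expected by-product of separation, and the batch is ready to use.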